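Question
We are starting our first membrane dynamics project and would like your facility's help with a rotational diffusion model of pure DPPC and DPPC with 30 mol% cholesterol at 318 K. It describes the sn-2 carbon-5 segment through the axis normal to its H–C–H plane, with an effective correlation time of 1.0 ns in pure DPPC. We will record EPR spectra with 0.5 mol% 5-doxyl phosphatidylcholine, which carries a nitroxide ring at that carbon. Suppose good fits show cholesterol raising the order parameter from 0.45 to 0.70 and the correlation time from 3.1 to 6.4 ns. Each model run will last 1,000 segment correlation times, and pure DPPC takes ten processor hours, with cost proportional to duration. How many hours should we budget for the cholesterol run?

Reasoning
My first instinct is to scale the cost by 6.4/3.1, which gives a segment time of about 2.1 ns and a bill of 21 hours. That assumes the probe's fitted time and the segment's effective time change by the same factor, so I need to see whether they should.

Could the label be altering the whole bilayer? At 0.5 mol%, that is unlikely. Could it report the wrong direction? The nitroxide's principal axis lies roughly along the normal to the H–C–H plane, so the geometry is appropriate.

Dilution does nothing about the local perturbation, though. Every molecule giving a signal has a bulky ring in place of two hydrogens, at the depth of cholesterol's rigid core. It already appears three times slower than the native segment. Tighter packing could hinder that ring much more than a methylene, so I cannot assume the probe's effect cancels in a ratio. Good fits would not test this.

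Then there is the meaning of the time. As I know the convention, EPR fits usually report 1/(6D), where D is the rotational diffusion coefficient. An effective correlation time instead describes how quickly orientation relaxes within the permitted range. Greater order narrows that range, so relaxation finishes sooner at the same D. Treating the motion as wobbling in a cone, order parameters of 0.45 and 0.70 give half-angles of about 55 and 38 degrees, shortening the effective time to roughly 0.6 of its former value.

If the native segment's diffusion is unchanged, I get about 0.6 ns and six hours. If it suffers the probe's entire slowdown, I get about 1.25 ns and thirteen hours. I suspect it lies between, leaving the effective time near 1 ns, though reports are mixed on whether cholesterol leaves this time unchanged. Twenty-one hours would require both that the fitted times are already effective times and that the ring faithfully follows the native slowdown.

I am only moderately sure, since these spectra do not measure the unlabelled segment, and its rate should be fixed from deuterium NMR relaxation before the model is trusted. I would budget about ten processor hours.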